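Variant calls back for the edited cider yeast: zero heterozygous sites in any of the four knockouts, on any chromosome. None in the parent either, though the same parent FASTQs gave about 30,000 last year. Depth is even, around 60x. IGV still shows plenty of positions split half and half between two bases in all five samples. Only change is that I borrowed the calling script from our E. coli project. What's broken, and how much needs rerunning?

The E. coli script is almost certainly calling with ploidy set to 1, forcing every mixed site into a single allele. Look for --ploidy 1 in bcftools, -ploidy 1 in GATK or -p 1 in FreeBayes. Genotypes written as 1 rather than 1/1 confirm it. If they're diploid, look for a filter discarding heterozygous calls, as Snippy does.

Your BAMs should be fine, so rerun only calling, filtering and downstream comparisons for all five samples, regenerating any GVCFs. Use last year's ploidy (the even splits fit diploid) and remove any bacterial allele fraction cutoff.

Try the parent first and check that you recover about 30,000 sites. Then recheck the edited loci and off-targets, because haploid calls could have hidden a surviving wild-type allele. Also plot each knockout's allele fractions at those parental sites along each chromosome, since editing can leave long homozygous stretches at normal depth that confound phenotypes even when all four agree.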